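At a glance, I would have taken strong binding on a dopamine transporter scan to mean a healthy brain. But fitting a small head to a template makes its striatum, the region scored, disproportionately large. Averaging a set number of the brightest voxels then samples just the centre, and disease can be masked.

I would also have accepted that disease genes occupy special network positions because they differ from random genes. Yet part of that contrast usually comes from the jobs those genes do, since other genes with the same jobs are unusual too. Both numbers have a passenger, head size or function, that adds to the apparent effect.

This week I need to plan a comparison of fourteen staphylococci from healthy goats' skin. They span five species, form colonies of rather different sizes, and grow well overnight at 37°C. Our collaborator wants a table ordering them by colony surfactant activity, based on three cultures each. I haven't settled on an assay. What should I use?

A mixed panel could easily bring a passenger of its own, and whichever isolates carry most would drift to the top. If I use oil halos, width corresponds to the binding score or network position, and the surfactant's ability to migrate corresponds to head size or function. Less soluble phenol-soluble modulins probably don't get far from the colony, so I would undersell their makers. Unlike the imagers, I have no correction formula, and unlike the geneticists, no annotations to match on.

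So halos can't be my only evidence, because a modest halo may surround the most active colony. I'll spray one set of plates and extract colonies from an unsprayed set, each in 500 µL of sterile water, vortexed for 10 seconds. Matching optical densities should allow for colony size. Then I'll photograph 20 µL drops after one minute on Parafilm, with water and 1% SDS controls. The table gets two rankings: halo width for reach, and drop diameter for recoverable activity.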